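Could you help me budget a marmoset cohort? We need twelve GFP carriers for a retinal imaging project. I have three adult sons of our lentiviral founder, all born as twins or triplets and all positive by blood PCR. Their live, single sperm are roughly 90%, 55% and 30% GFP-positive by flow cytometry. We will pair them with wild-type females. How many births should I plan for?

A budget built on those percentages would miscalculate the yield and could fund years of breeding from a male with no transgene to pass on. Marmoset littermates exchange blood stem cells before birth, so a positive blood PCR may reflect a sibling's cells. A non-carrier can even have about a third of his sperm score positive after careful gating. Evidence for this sperm effect is thin and gives no cutoff, so check all three males.

1. Treat each male as unconfirmed if any littermate was transgenic or untested.
2. Grow skin fibroblasts, freeze and thaw them, and reculture for at least five days to deplete blood-derived cells. Run transgene PCR with a host-gene control.
3. Process skin from a female with a male littermate in parallel. Her treated culture should lack the Y-linked gene SRY.
4. Run PCR on each male's sperm DNA beside known positive and negative samples. Budget only for sires positive in both sperm and fibroblasts. Expect no transmission from a double negative, however bright his sperm. Repeat weak or conflicting tests on purified sperm, since semen can contain immune cells.
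5. Establish each confirmed sire's insertion number. With n inherited, unlinked, hemizygous insertions, the expected carrier fraction is 1 − 0.5^n. Divide twelve by that fraction, which gives an average of 24 infants for one insertion or 16 for two. Add a margin for chance and losses. A mosaic founder would need test breeding instead.
6. Genotype the infants through the same fibroblast procedure, and revise the forecast as results arrive.
7. Check retinal expression separately, because an inherited transgene can be silent.

Leave the flow percentages out of the budget even for confirmed carriers. Developing sperm share protein through cytoplasmic bridges, so a fluorescent sperm need not contain the gene.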